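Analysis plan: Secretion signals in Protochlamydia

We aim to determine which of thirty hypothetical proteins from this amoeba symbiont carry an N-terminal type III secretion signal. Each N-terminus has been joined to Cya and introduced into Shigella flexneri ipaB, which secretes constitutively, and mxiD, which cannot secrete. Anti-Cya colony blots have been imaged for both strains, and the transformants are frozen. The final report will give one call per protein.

Colony images will support positive calls only, defined as a halo exclusive to ipaB. All remaining fusions will proceed to liquid culture, including well-expressed ones with no hint of a halo. Stopping at the plates could lose a substantial part of the real signals.

We will fractionate exponential cultures of both strains, concentrate supernatants about 25-fold relative to pellets, and immunoblot for Cya. Each construct must show cAMP receptor protein confined to the pellet and IpaD in the ipaB supernatant.

The outcome will be the secreted fraction, because band presence alone would favor abundant fusions. We will calculate it as (S/c)/(S/c + P), with S and P the unsaturated supernatant and pellet intensities and c the ratio of their respective culture volumes per lane. In the absence of a validated cutoff, secreted and non-secreted reference fusions will guide interpretation.

We will assign "signal" for a clear fraction specific to ipaB, and "no signal" for expressed fusions showing no release or only a trace despite very high abundance. Expression failures, control failures and release from mxiD will remain unresolved. Each call will name its supporting assay, and none will imply delivery into amoebae.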